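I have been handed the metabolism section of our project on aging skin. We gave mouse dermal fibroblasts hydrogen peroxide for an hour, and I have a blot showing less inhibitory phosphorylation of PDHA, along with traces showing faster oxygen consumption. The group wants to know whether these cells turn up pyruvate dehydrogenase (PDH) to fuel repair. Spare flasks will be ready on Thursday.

Both results look like activation, yet activity most likely fell. Peroxide reversibly oxidizes three cysteines on the E2 subunit, DLAT, which can override dephosphorylation, while glutamine use can raise oxygen consumption.

On Thursday I will isolate mitochondria from treated and untreated cells with phosphatase inhibitors and compare PDH activity per milligram of protein. I must check every buffer for reductants, since they could erase the inhibition. The evidence comes mainly from human cell lines, and labs disagree, so I need that measurement before claiming either direction in our fibroblasts.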